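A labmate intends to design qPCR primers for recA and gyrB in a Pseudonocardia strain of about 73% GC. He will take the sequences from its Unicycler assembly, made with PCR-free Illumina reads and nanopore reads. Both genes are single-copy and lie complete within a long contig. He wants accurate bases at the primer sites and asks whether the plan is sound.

The plan is sound. In genomes this GC-rich, a short-read-first assembly can leave out large regions, whole clusters included. Experience varies from lab to lab, which is why anyone declaring a gene missing should first check an assembly made from long reads only.

Here both targets are already assembled and each occurs once. The hybrid's bases in such regions come from accurate Illumina reads, which is just what primer design requires. He should extract the two sequences, design the primers and validate them as he normally would.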